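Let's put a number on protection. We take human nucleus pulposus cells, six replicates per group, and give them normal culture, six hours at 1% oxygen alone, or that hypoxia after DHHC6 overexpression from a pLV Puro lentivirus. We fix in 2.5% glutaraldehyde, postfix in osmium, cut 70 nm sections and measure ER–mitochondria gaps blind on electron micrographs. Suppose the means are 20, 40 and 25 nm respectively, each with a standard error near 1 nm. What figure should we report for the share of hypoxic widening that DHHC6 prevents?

Let's follow a gap from the living cell to our spreadsheet. First it leaves the hypoxic chamber, where reoxygenation could begin changing it. With prompt fixation that should be minor, and both hypoxic groups make the same trip. Glutaraldehyde, osmium and dehydration may then shrink it, but a shared scaling factor cancels in our ratio, as does a constant offset from staining.

Next we cut it into a 70 nm slice. Oblique membranes blur or distort the spacing, but similarly across groups. Then we choose which gaps count, and the widest could be left behind if they no longer look like contacts. That would matter with a tight cutoff, but a mean of 40 nm shows we aren't using the usual 30 nm limit. With one blind rule, our number describes the appositions we can identify.

Finally, we credit the change to DHHC6, although those cells also received lentivirus and perhaps puromycin. Those alone would have to close gaps by many nanometres to explain the result, which is unlikely in recovered cultures. An empty-vector group would confirm that.

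Now we do the arithmetic. Hypoxia adds 40 − 20 = 20 nm, and with DHHC6 only 5 nm remains, so the share prevented is 15/20. Propagating the three independent errors gives a standard error of about 6 percentage points. We should report about 75% of the hypoxic widening prevented, with a rough 95% confidence interval of 60–90%, taking untreated normal culture as the baseline.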